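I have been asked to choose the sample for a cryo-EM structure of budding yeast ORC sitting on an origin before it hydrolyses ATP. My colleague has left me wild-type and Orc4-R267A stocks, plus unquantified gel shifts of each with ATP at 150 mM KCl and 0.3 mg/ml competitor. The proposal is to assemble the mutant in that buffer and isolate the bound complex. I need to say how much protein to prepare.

My yield depends on occupancy, so the choice of protein comes first. R267A footprints normally under mild conditions, but in this buffer it misses the roughly sevenfold boost that ATP gives wild type. I would be scaling up a poor binder.

I will use wild type with ATPγS, which should preserve binding while suppressing hydrolysis. First I will compare it with wild type plus ATP on one gel, then size the preparation from shifted/(shifted + free). Since ATPγS is slowly hydrolysed, I will also check turnover over the full assembly time.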